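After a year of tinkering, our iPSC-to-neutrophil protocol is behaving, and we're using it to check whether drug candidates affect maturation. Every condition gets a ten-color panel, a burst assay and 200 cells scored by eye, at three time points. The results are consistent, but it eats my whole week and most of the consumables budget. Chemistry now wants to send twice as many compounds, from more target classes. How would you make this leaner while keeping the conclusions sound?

I'd use two tiers, with a lean endpoint screen for everything and the full workup for selected compounds. First, reanalyze your existing data to see which time point and markers would have preserved your calls.

- Screen at that time point in 96-well plates, using three concentrations in duplicate, with vehicle and a known inhibitor on every plate.
- Cut to viability and three or four titrated markers, such as CD11b, CD15, CD16 and CD66b, with counting beads to catch cell loss.
- Keep a small plate-based burst assay, normalized to live cells.
- Bank a slide and RNA lysate per condition, but score only controls, hits and discordant results.
- Fully test hits and a random 10% of negatives in an independent differentiation, using the time course to distinguish delay from block.

The main risk is that your readouts have only been shown to agree for the old target classes. Compounds affecting trafficking, prenylation or glycosylation can alter surface markers and burst in cells that are still differentiating. Prenylation inhibitors can also keep nuclei round, at least in HL-60, so all three readouts could agree on a false block. Give the first couple of compounds from each new class the full workup, and run qPCR for ITGAM, ITGB2 and JAML on the banked lysate before reporting a maturation block. If those are induced normally, check whether markers and burst develop after washout.

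If your progenitors tolerate freezing, bank a large, qualified batch, so each run needs only the final differentiation stage.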